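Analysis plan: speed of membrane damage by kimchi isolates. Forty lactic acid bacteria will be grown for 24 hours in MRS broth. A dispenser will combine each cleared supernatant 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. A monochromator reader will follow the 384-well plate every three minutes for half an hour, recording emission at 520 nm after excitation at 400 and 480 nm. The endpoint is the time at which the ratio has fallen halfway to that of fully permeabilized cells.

Sample preparation. Supernatants will be titrated to pH 6.2 with NaOH before dispensing. Spent broth at pH 4–4.5 with roughly 100 mM lactate can dim the reporter and erase both excitation peaks despite the MES. A falling trace would then not prove damage, and a steady trace would not exclude it.

Validity rule. Every cycle will include excitation at 440 nm. A reading will be accepted only if F440 < (F400 + F480)/2, confirming the trough between the peaks. This applies equally to apparently inactive isolates. Failing wells will be coded as invalid, checked for pH and rerun. They will never be entered as "endpoint not reached". Dim or borderline wells will receive full excitation scans alongside controls.

Endpoint. For accepted readings, R = F400/F480 and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin), using time-matched wells containing 10 µg/mL nisin or sterile medium. We will report the first time at or below 50%.

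Controls. Plates will include neutralized producer and non-producer supernatants. Because the frequency of peak loss is unknown, we will also scan their unadjusted counterparts.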